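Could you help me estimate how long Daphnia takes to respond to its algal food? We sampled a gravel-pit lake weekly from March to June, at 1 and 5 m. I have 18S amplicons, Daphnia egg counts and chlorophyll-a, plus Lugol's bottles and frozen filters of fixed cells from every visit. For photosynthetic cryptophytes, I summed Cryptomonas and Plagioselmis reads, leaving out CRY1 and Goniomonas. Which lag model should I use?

Rebuild the food curve from cells before fitting any lag. Cryptophytes without visible chloroplasts can be abundant, and their reads appear to fall within photosynthetic genera. An early heterotroph peak could survive your exclusions and make Daphnia seem slow to respond.

1. Settle the Lugol's samples, then count and measure chloroplast-bearing cryptophytes. Biovolume is cells per milliliter times mean cell volume, summed over taxa.
2. Label the filters by CARD-FISH (amplified fluorescence in situ hybridization) with the general cryptophyte probe CryptoB, and counterstain with DAPI. Score each positive cell for chloroplast autofluorescence, after checking probe specificity and confirming that known phototrophs still fluoresce.
3. Divide plastid-bearing positives by all DAPI-stained eukaryotes, and multiply by eukaryotes per milliliter.
4. Plot each depth separately and compare the peaks with chlorophyll-a.
5. Regress eggs per female on plastid-bearing biovolume or concentration at plausible lags, allowing for autocorrelation.

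The evidence for these hidden cells is narrow, and their affiliation is inferred. Plotting your reads beside the counts will show how well the two agree in your lake.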